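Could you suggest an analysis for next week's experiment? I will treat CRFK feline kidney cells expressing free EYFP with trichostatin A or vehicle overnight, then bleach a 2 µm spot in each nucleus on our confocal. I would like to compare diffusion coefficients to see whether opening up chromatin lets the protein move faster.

Fit a simulation of your actual bleach timing and each treatment's nuclear outline, since the textbook formula misses diffusion during bleaching and can mislead about speed changes. A slow pool of a few percent, should one exist, can shift a single coefficient while the fast one stays put.

Some labs see such a pool and others don't, so check both treatments. Begin with one component, adding another only if it eliminates a mismatch that recurs across experiments. Hindered diffusion can mimic two pools, so then compare fast coefficient and slow fraction separately, as descriptions of recovery.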